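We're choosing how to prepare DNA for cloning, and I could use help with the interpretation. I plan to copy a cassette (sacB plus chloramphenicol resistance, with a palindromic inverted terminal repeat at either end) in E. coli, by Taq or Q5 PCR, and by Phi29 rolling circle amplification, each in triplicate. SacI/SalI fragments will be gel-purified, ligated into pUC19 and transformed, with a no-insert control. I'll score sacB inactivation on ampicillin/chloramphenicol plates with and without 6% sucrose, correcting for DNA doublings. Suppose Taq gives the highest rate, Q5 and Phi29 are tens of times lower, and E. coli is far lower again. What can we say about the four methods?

The palindromes could affect the methods unequally, since hairpins behave differently in cells, PCR and isothermal amplification. However, they mainly cause stalling or deletions within the repeats. To distort your ranking, they would have to inactivate sacB often while preserving chloramphenicol resistance, both cloning sites and roughly the right fragment size. That is unlikely to explain differences of tens of times.

All four preparations also share gel purification, ligation and growth in E. coli. That background adds to each mutant frequency, so it doesn't cancel in ratios, and it gets divided by different doubling counts. Those counts are approximate, especially for rolling circle amplification, but should differ by only a few times. This could affect a close comparison, but hardly your large gaps, and it makes the E. coli rate an upper estimate.

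You can conclude that E. coli copying is the most faithful, Q5 and Phi29 are intermediate with no clear order between them, and Taq is the least faithful. Use E. coli when sequence accuracy matters most, and Q5 or Phi29 when you need in vitro amplification. These rates describe sacB-inactivating mutations in clonable fragments, so check repeat integrity separately if you need it.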